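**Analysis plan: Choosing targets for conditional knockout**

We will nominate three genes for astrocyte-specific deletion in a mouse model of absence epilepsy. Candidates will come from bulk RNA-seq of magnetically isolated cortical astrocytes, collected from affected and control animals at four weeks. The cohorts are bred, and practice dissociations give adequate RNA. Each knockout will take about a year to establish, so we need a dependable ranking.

The usual choice would be to rank genes from direct ACSA-2 isolates. However, about a third of those cells can be O4-positive oligodendroglia, so we could delete a gene in the wrong lineage.

We will first deplete with anti-O4 beads, then label and select the flow-through and washes with ACSA-2 beads. Purity should rise from roughly 60% to 85%, a tentative estimate we will check on a split suspension. We will measure residual O4 in both groups and nominate myelin or microglial genes only if in situ hybridization places them inside astrocytes.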